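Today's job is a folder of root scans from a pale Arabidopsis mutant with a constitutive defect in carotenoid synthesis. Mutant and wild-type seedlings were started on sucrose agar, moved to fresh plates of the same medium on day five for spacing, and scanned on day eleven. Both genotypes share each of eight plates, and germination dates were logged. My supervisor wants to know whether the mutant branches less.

The main thing is to count emerged laterals along each entire root and compare genotypes, keeping root length beside the count. I would divide the root at the transfer point if these seedlings had been moved onto fluridone or a similar inhibitor. A sudden block of phytoene desaturase stimulates branching on existing root while suppressing it on later growth, and totals can hide that. Here the defect has been present throughout life, and the medium stayed the same. Day five marks no onset of inhibition, so whole-root scoring answers the question.

1. I will code the files and crop out the shoots so that their colour does not reveal the genotype. Roots broken during handling will be excluded by the same rule in both groups.
2. I will calibrate the scale, trace each primary root from the root–shoot junction to its tip, and count every visible lateral.
3. I will measure from the junction to the youngest emerged lateral and divide the count by that distance. This gives density without the unbranched tip. Roots with no laterals keep their zero counts but have no density value.
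4. I will average each measure by genotype within each plate, then estimate the paired difference and its confidence interval across plates.
5. I will check the germination log, since a late start could leave the mutant with fewer laterals simply because it is younger.

I expect lifelong carotenoid deficiency to lower lateral number, but the scans must decide that. If count and density both fall, I will report sparser branching. If the count falls with length while density holds, I will report a smaller root with similar spacing. These images show only emerged laterals, so any claim about initiation would require clearing roots and staging primordia.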